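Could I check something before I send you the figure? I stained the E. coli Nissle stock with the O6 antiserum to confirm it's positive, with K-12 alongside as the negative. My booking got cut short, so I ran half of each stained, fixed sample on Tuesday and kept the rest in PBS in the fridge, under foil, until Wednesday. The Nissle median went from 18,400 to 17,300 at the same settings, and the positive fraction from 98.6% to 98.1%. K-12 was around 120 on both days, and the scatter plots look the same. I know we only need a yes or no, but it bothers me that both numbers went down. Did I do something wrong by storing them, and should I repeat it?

You did nothing wrong, and there's no need to repeat it. Nissle is clearly O6 positive, with a median more than 140 times that of K-12 on both days.

A 6% drop is well within what you'd expect from day-to-day instrument variation or a night in the fridge, and cold PBS under foil is the right way to store fixed samples. The two numbers also tend to move together, because when the whole population gets slightly dimmer, a few cells in its tail slip below the gate.

For the figure, use Tuesday's Nissle and K-12 as overlaid histograms. Record Wednesday's run in your notebook as a second reading of the same samples, since it isn't an independent replicate, and send the figure over.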